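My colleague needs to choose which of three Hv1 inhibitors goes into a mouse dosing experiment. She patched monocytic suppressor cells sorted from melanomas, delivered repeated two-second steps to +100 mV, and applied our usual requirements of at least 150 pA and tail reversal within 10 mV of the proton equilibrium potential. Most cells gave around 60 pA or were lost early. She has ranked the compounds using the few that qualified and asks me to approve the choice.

Hold the ranking, because those requirements probably rejected genuine cells. Leak pulls tiny tails toward zero reversal, and long steps appear poorly tolerated. Record again with two-second ramps from −60 to +150 mV. Fit each sweep's leak between −60 and −30 mV, subtract that line throughout, and read near +145 mV. Accept stable currents clearly above subtraction error that shrink reversibly in acidic bath, without requiring reversal. Confirm with 200 µM ClGBI last. Rank by plateau I(drug)/I(baseline) against time-matched vehicle, remembering that altered gating can resemble block on ramps.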